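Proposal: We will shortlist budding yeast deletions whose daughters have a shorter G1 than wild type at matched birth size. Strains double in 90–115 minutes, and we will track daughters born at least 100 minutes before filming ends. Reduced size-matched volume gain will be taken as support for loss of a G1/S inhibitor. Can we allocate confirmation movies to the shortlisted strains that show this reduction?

Review: The obvious worry is losing long G1 phases when filming stops, but your birth cutoff covers that.

I paused instead over volume gain, because a score fed by two quantities can flag a group that differs only in the irrelevant one. Mice that learn a blink poorly can seem to mistime it, because stray eyelid movements make up more of their detected responses. In your growth range, size-matched daughters keep nearly the same G1 duration however fast they grow, so slow strains gain less and can pass for inhibitor mutants.

That error requires reduced gain to qualify a strain by itself. Your shortlist already demands fewer minutes, and gain serves in its proper role as a cross-check, since a real shortening should reduce it. Allocate the movies as proposed, with 300 daughters per candidate.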